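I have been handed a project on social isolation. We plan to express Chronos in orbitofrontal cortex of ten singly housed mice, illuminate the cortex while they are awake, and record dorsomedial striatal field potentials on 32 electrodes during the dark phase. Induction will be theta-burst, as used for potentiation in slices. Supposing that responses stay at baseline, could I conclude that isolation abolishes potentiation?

To say that something was abolished, I need to know that it would otherwise have happened. My only grounds come from a different preparation. A treatment that is dependable in isolated tissue may keep its effect in the whole animal or lose it entirely, and if it loses it, healthy subjects look defective too.

Here the slice result is standing in for a normally housed, awake mouse. If that mouse wouldn't potentiate either, I would be blaming isolation for an ineffective stimulus.

That is a real prospect. In this pathway in awake mice, theta-burst and 15 minutes of 5 Hz can both leave responses near control levels, whereas five minutes of 60 Hz strongly depresses them. The evidence is thin, and other labs get theta-burst to work in other pathways, for reasons nobody knows. I need to find out on our rig.

So I will first screen those protocols in group-housed mice, with test pulses at 0.2 Hz for 30 minutes before and after induction, subtracting the change in time-matched controls given test pulses alone. The 60 Hz group should show whether our response can change at all. Only if theta-burst potentiates in group-housed mice will I use it to ask whether isolation removes potentiation.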